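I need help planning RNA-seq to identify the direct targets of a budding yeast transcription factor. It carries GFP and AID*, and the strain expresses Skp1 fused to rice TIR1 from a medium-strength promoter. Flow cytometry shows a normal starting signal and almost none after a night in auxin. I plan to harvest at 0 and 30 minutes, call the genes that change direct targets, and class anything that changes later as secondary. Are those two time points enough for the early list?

Readings like yours arise when auxin lets TIR1 recruit the tagged protein for ubiquitination and destruction. The signal reflects the balance of synthesis and removal, so an overnight endpoint looks much the same for fast and slow receptors.

Yours is probably slow. Tethering Skp1 sounds as though it should speed degradation, and it helps in fission yeast, but in S. cerevisiae it can weaken it. Expect nuclear clearance in around two hours, against some twenty minutes for plain TIR1. At 30 minutes much of your factor may remain, and you would misclassify direct targets as secondary.

1. Build a plain TIR1 version at the same promoter strength. It is the better starting point here, although it may lower the baseline by about a third. Avoid stronger expression, which promotes leak.

2. Confirm that the tag occupies a dispensable terminus. Consider a Cup1 cap on the degron's outer end, such as N-terminal Cup1-AID*, to limit basal loss. Other caps may behave differently.

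3. Measure background-subtracted fluorescence without auxin and calculate leak = 1 − F(receptor)/F(no receptor), using the identical tagged construct throughout.

4. Add 1 mM NAA in early log phase and plot F(t)/F(0). Sample every few minutes with plain TIR1, and continue for three hours with the fusion. Cytosolic targets need several hours. Treat the receptor-free strain too, since NAA alone can lower the signal.

5. Keep the least leaky design that clears the factor before your harvest. If only the fusion preserves normal function, harvest later and accept more secondary effects.

6. Compare factor abundance and transcripts in tagged and untagged cells without auxin. Normal growth cannot establish that the tag is harmless.

7. Sequence shortly after measured clearance, include the NAA-treated receptor-free control, and treat early responders as candidate direct targets.

These timings come from sparse reporter evidence, so let your factor's own curve set the schedule.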